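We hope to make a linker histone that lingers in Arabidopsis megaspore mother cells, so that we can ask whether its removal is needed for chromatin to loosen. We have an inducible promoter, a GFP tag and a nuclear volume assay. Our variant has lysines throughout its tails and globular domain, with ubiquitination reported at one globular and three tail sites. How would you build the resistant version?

When the aim is to abolish a process, changing every possible target feels safest. Yet surplus changes can undo the benefit of the useful one, perhaps because a heavily edited fold is less stable.

A histone stripped of all its globular lysines might therefore still vanish. You would have no tool, and might wrongly decide that those lysines are irrelevant. The evidence is limited to one protein, but it is a plant linker histone.

One arginine substitution can give persistence where a block containing it fails, so build sparingly. Make the reported globular change alone, and a second construct with all four reported sites. Check their abundance against wild type before removal starts, then choose the smaller mutant if both persist across independent lines. If you also try a full block and it disappears, keep its individual lysines under consideration.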